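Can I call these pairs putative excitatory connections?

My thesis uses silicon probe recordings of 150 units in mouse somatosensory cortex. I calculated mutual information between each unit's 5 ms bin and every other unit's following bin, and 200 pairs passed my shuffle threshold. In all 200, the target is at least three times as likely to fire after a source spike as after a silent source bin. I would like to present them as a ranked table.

You can, provided the word "putative" stays in the caption.

Reading high mutual information as excitation goes wrong when the top of the ranking contains pairs whose target fires less after a source spike. The measure scores those too, although they are often unconnected, and removing them can greatly improve a map. But every one of your targets fires more after its source does. That is exactly what a positive lagged correlation means, so sorting by sign would return the same 200 pairs.

Build the table as planned. List the source, target, information score and both conditional firing probabilities, with spike counts so readers can spot noisy estimates. State the bin width, the lag and how your threshold handles multiple comparisons.

The normal limits of a connectivity analysis still apply. Shared input or population-wide fluctuations can make unconnected cells fire in succession, so look at whether particular units score highly with nearly everyone. Synapses that were unused, or whose delays fall outside your window, may be missing. Absence from the table therefore does not show that two cells are unconnected.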